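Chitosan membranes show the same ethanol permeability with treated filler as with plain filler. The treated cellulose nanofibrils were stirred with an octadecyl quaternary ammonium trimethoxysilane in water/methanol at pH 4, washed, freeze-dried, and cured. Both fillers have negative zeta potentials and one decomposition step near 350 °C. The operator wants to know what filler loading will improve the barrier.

Remake the filler before changing its loading, because these readings indicate essentially bare cellulose. At pH 4, silane probably condenses too slowly to survive washing before curing. React at pH 8 in 2:1 water/methanol for 24 hours at room temperature, then wash, freeze-dry, and cure. Require a positive zeta potential after ethanol washing, and check microscopically for the aggregates this route produces. Then compare loadings against unfilled and plain-filler membranes. Measure fuel cell power separately if you need it, since it can fall even when the barrier improves.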